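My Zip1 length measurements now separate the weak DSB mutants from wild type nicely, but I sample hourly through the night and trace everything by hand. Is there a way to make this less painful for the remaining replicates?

Yes. I would sample fewer time points, move them into the daytime and let Fiji do the first pass of tracing.

1. Use your existing curves to choose three or four times covering the rise, the wild-type peak and a late point for delayed mutants. Check that those alone reproduce your result.
2. If they won't fit into one day, start two sets of cultures about 10 to 12 hours apart, so that the evening set supplies the late points next morning. Keep pregrowth time and density identical, include wild type in each set, and overlap one time point.
3. Spread as you sample, then store the dried slides at −20°C or −80°C and stain them together.
4. Write a macro that outlines nuclei by DAPI, subtracts background, thresholds Zip1, skeletonizes and sums the length per nucleus. Exclude polycomplexes and set a fixed minimum length to remove dots. Ridge Detection is a good alternative if brightness is uneven.
5. Validate it on about 30 nuclei you have already traced, including sparse mutant ones, then rerun all replicates and check the overlays blind. If it struggles, SNT's semiautomatic tracing still saves time.

I would resist switching to a single late ndt80Δ harvest. Some weak DSB mutants catch up on synapsis during a long arrest, probably because they keep making breaks, which could erase the separation you have now.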